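After sixteen hours with the enzyme Eco72I, roughly half of a DNA sample methylated on just one strand has been cut. The enzyme is called methylation-sensitive, but a single methyl group merely hinders it, for reasons unknown. Anyone counting on complete protection underestimates cutting.

Irradiated soil is called sterile, yet resistant bacteria can survive in it and multiply after rewetting. Their colonies then inflate the count of a deliberately added strain. The mechanisms are unrelated, but each label promises an absence that the treatment may not deliver.

**Apply it**

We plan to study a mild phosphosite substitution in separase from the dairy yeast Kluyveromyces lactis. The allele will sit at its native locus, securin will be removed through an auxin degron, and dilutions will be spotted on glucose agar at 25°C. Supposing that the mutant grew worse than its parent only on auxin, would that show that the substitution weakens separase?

Here too, the argument relies on something being entirely gone.

| Case | Treatment | Presumed result | Possible remainder |
|---|---|---|---|
| Digest | One methyl group | No cutting | Partial cleavage |
| Soil | Radiation | No life | Resistant cells |
| Yeast | Auxin | No securin | A functional pool |

The table tells you where to look, but the direction comes from Saccharomyces cerevisiae. There, securin both enables and inhibits separase, and the 10–20% that can escape a degron probably sustains only the enabling role. Depleted cells can be sick from overactive separase, so a stronger allele grows worse. If K. lactis behaves similarly, you would label a hyperactive mutant weak.

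**What to do**

Soil can be sterilised more thoroughly, but complete removal is no cure here, since a securin deletion can be sickened by either kind of allele. Calibrate instead. Compare a centromeric plasmid carrying wild-type separase with empty vector, using enough auxin to slow growth without stopping it.

- If the extra copy changes nothing, draw no conclusion about direction.
- If it rescues, a weakened mutant is plausible.
- If it harms, interpret the mutant's poor growth as increased separase activity.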